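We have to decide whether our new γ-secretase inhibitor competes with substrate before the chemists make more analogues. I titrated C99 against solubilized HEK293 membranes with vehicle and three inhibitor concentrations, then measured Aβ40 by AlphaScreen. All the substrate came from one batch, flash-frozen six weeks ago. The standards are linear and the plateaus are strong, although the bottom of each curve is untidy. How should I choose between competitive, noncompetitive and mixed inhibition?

Repeat the titrations with C99 used immediately after purification before choosing a mechanism. The choice depends on how the inhibitor changes Km, and your low-substrate points may not support that estimate.

Frozen C99, especially after a week at −80°C, can remain very active at saturation while giving erratic signals at low concentrations. The likely explanation is that aggregated Aβ bridges the beads, inflating the signal most where product is scarce. Synthetic standards miss this. The evidence is one laboratory's qualitative observation, and the size and direction of the Km error are unknown, so you cannot correct the old curves.

1. While purifying new C99, solubilize membranes in freshly made 1% CHAPSO, dilute, and preincubate at 37°C for two to three hours.
2. Elute, neutralize and quantify the substrate, then immediately start all four titrations side by side at 0.25% CHAPSO with equal solvent.
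3. Stop at a time chosen from a time course, allowing for the roughly 10-minute Aβ40 lag, and read promptly.
4. Dilute to below 5 nM C99, which otherwise competes for the N-terminal antibody, and match the standards. If Aβ drops below the linear range of about 0.25–20 nM, dilute less and calibrate at that C99 concentration.
5. Serially dilute actual reactions, including those with the least substrate and most inhibitor. Calculated concentration times dilution factor must stay constant within replicate error. If no range passes, purify again, because replication cannot remove bias.
6. Fit validated curves to v = Vmax[S]/(Km + [S]), reporting apparent values for Aβ40, and then compare inhibition models by global fitting.

Competitive inhibition raises apparent Km without changing Vmax. Pure noncompetitive inhibition lowers only Vmax, and mixed inhibition changes both. Give the chemists an assignment only if the validated data distinguish these patterns.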